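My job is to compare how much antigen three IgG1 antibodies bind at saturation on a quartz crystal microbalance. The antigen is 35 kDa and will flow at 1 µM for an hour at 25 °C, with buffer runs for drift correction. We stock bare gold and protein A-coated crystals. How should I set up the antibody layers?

Whatever I choose, I'll be measuring a small addition on top of a much larger deposited layer. If the added substance loosens that layer, I end up studying a different surface. Ionic liquids can do this to thin carbon films, lifting the very coating whose wetting they were meant to probe.

My coating would be the antibody, and the crystal reports only the net change in coupled mass. Antibody leaving while antigen arrives would look like low capacity, and I might reject a good binder.

In biolayer interferometry, some antibodies leave protein A faster after binding antigen, so a plateau can conceal shedding despite a quiet buffer reference. I can only suspect that on quartz, but the attachment is the same, and a shared subclass won't guarantee that all three behave alike.

I'll put a carboxyl-terminated monolayer on the gold and amine-couple the antibodies. If that costs too much activity and I need protein A, I'll first expose equal loads of each antibody to 1 µM antigen, unrelated protein and buffer for up to two hours. Faster mass loss only with antigen would rule out capture, and I'll require curve shapes that match the covalent ones before trusting its plateaus.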